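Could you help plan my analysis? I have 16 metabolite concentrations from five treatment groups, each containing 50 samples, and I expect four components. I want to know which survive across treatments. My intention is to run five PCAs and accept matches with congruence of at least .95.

Your rule would discard real matches. Sampling error and rotational mixing can pull identical components down to .89, and even the most favorable rotation often leaves them below .95.

Standardize each treatment's data and run common and cluster-specific simultaneous component analysis, with treatments as clusters. Constrain zero, one, two, three, then four components to have equal loadings throughout. Each time, calculate 1 − residual sum of squares / total sum of squares. Keep the most constrained model that sacrifices little fit. Performance with so few groups is uncertain, so examine the adjacent models too.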